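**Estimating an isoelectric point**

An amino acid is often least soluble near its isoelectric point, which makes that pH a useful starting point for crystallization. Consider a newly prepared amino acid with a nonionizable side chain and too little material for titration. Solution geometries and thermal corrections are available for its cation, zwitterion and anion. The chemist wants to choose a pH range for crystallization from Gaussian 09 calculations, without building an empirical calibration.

The isoelectric point is pI = (pKa1 + pKa2)/2, so any bias shared by the two constants passes straight into it. Routine IEF-PCM with UAKS cavities can inflate pKa by some two units, and averaging will not cancel this.

Obtain the energies from D-PCM with explicit compensation for electron density that escapes the cavity. The route is `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, and the additional input is `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`. Confirm that compensation and the nonelectrostatic terms are printed. The benefit, about half to one pKa unit, appears to come from reducing the upward bias and is lost if compensation is omitted. Retain the stated cavity and basis.

Calculate water and hydronium identically and include thermal corrections. For each successive proton transfer to water, take pKa = ΔG/1.364 − 1.74, using kcal/mol, 298 K and 1 M standard states. Average the two results.

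Each constant remains uncertain by one or two units, and the settings have little independent validation. Repeat the calculation for a similar amino acid of known pI, and screen a generous pH range around the prediction.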